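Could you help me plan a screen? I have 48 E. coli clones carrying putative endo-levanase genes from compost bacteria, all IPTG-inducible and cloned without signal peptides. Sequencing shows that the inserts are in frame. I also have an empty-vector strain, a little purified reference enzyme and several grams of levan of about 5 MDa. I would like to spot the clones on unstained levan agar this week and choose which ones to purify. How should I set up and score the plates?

Most people would look for clear halos, but that can discard very active clones. Partial digestion can make levan agar cloudier, while clearing probably requires more extensive hydrolysis. Count both turbid and clear zones as candidates.

1. Pour LB agar containing 5 g/L dialysed levan and 0.5 mM IPTG.
2. Spot 5 µL of each overnight culture, including the empty vector. Separately spot about 20 µg of reference enzyme, which may give a clear centre with a cloudy rim.
3. Leave overnight at room temperature, then record each zone type separately.
4. Cut plugs from beneath the growth, the zones, their borders and distant agar. Melt them at 100°C.
5. Load 0.5 µL onto silica beside levan, fructose, sucrose, 1-kestose and nystose. Develop twice in chloroform, methanol and water (90:65:15) in a fume hood.
6. Dip in water-saturated butanol containing 3% urea and 1 M phosphoric acid, then heat at 120°C for 10 minutes.

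Pursue clones giving an oligosaccharide ladder that distant and empty-vector plugs lack. Evidence for these appearances is narrow, so run chromatography on a pilot plate before settling your scoring.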